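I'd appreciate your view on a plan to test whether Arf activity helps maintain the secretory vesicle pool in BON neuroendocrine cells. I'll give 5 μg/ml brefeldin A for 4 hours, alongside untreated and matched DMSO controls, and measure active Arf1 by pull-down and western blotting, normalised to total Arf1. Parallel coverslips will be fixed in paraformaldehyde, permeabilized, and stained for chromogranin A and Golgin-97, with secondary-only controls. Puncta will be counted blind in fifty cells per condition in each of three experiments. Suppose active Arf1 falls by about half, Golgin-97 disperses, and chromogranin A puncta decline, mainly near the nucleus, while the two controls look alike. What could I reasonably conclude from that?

Your inference depends on brefeldin A acting through Arf, so off-target effects deserve a look. To mislead you, they would have to account for much of the chromogranin A loss. However, 5 μg/ml is a conventional dose, and inhibition of the Arf exchange factors GBF1, BIG1 and BIG2 readily explains your observations. The pull-down would confirm reduced Arf1 activation, and Golgin-97 dispersal is an expected downstream response. Other actions, such as CtBP1/BARS modification, are unlikely to dominate here. Some secretory stress may develop over four hours, but that largely follows from the same trafficking block.

I would also consider what the lost puncta represent. Some perinuclear chromogranin A lies in the Golgi itself, so its dispersal could lower the count without removing finished vesicles. This could account for an appreciable part of the central decline, although that material is also the supply for new granules. Reporting perinuclear and peripheral counts separately will keep the distinction clear.

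You could reasonably conclude that brefeldin-sensitive Arf activity helps maintain Golgi organisation and the chromogranin A-positive pool in BON cells. The mainly perinuclear loss fits reduced formation of new vesicles while older peripheral ones persist. The experiment would not single out Arf1, since these exchange factors activate other Arfs too, or distinguish a direct role in budding from the need for a functioning Golgi. Those narrower claims would need selective perturbations, but your stated conclusion is supported.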